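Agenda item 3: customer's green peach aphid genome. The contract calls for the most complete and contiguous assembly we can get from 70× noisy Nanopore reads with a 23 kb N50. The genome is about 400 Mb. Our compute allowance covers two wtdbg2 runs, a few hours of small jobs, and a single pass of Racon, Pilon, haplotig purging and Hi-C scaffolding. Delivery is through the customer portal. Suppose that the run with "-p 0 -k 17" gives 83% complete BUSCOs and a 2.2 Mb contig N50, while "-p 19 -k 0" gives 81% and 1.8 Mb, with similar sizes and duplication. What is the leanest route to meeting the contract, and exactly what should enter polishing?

Your k17 run wins on both measures, so it is natural to polish it and discard the other. That assumes the weaker assembly contains nothing the stronger lacks, which summary statistics cannot tell you. Plain and homopolymer-compressed seeds respond differently to Nanopore errors, so the runs find somewhat different overlaps and should break in partly different places. An assembly with a 1.8 Mb N50 can therefore bridge many gaps in one at 2.2 Mb.

Against that, both use the same reads and assembler, and long repeats will defeat them equally. The two-point BUSCO difference also says little, because unpolished indels hide genes that are present. I would expect merging to improve contiguity more than completeness. Still, your contract asks for the best obtainable, and aligning and merging two 400 Mb assemblies should fit within your small-job hours.

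Would the later steps give you the same gain anyway? Racon and Pilon mainly correct existing sequence, while Hi-C orders contigs across gaps without filling them. Neither substitutes for a bridge from the second assembly. With only one polishing pass, any merge must come first, or you would bring raw sequence into a finished product.

Merging can add redundancy, but the inputs have similar sizes and duplication, and purging is already scheduled. False joins at repeats are the more serious risk. Hi-C should reveal gross errors but may miss local ones, whereas your long reads at 70× can test the new junctions directly.

Merge the two assemblies with quickmerge, using "-p 0 -k 17" as the query backbone and "-p 19 -k 0" as the reference. Require long, unique overlaps, and undo new joins lacking spanning reads. Send that single merged assembly, including unmerged backbone contigs, through Racon, Pilon, purging and Hi-C scaffolding. I am fairly confident of better contiguity, and less sure of any BUSCO gain.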